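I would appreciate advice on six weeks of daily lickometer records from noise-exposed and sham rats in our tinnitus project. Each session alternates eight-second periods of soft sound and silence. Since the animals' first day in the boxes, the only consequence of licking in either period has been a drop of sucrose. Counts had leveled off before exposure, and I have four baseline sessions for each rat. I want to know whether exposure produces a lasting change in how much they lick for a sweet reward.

The natural first move is to compare each rat with its baseline and then compare those changes between groups. That is the right analysis here.

Baselines become misleading when rats were trained to withhold licking under shock and the shock is later removed. The restraint wears off, so controls also lick more in silence. Such experiments need the same mild, capped punishment throughout. Your rats have only ever received sucrose for licking, so they have no punished suppression to lose, and there is no reason to introduce shock.

Calculate licks per minute for every session. Average each rat's four baseline values, and subtract that average from each of its weekly means. Fit those changes with group, week and their interaction, including a random intercept for rat. Report the exposed-minus-sham difference with a confidence interval for the final weeks. Inspect sound and silent periods separately, and check body weights and spout function.

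Interpret any difference as a change in reward licking. These animals were never taught to report silence, so their counts cannot identify tinnitus.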